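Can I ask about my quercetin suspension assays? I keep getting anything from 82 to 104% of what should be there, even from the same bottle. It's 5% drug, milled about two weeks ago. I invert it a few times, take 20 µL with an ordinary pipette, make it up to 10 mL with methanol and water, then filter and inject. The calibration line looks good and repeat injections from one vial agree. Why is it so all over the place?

The likeliest cause is the 20 µL sample. Your calibration and repeat injections show the HPLC is behaving, but an ordinary air displacement pipette handles a concentrated suspension poorly. Material clings to the tip, foam takes up volume, and losing just 3 µL costs you 15%. A few inversions may also leave two weeks' sediment on the bottom.

Vortex or stir until the base is clear, let the foam subside, and immediately weigh about 200 mg into a 50 mL flask. That gives roughly 10 mg of quercetin, which you can dilute further into your calibration range. Correct for density if your 5% is weight per volume. If material is scarce, weigh 50 mg or use a positive displacement pipette.

The next suspect is incomplete dissolution, which would also explain why your results run mostly low. Quercetin dissolves poorly in watery methanol, and undissolved nanoparticles can be hard to see before the filter removes them. Add about 40 mL of neat methanol first, sonicate for five to ten minutes, cool and make up with methanol. Introduce water only in the second dilution, keeping at least half methanol and matching your standards.

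The filter can also adsorb quercetin, particularly if it is nylon. Use PTFE and discard the first 2 mL. Amber glass, 0.1% formic acid in the diluent and same-day injection will limit oxidation.

To find the culprit, prepare five weighed samples this way alongside five by your usual method. If the weighed ones agree within about 2%, you have your method. To see which step mattered, sonicate one of your usual preparations and compare centrifuged and filtered portions with its original result. A rise after sonication points to dissolution, and a lower filtered value points to the filter.

If the results become tight but stay low, look for caked sediment, drug lost or diluted during bead recovery, or an uncorrected hydrate. Quercetin dihydrate is about 11% water, so check that your drug and standard are calculated on the same basis.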